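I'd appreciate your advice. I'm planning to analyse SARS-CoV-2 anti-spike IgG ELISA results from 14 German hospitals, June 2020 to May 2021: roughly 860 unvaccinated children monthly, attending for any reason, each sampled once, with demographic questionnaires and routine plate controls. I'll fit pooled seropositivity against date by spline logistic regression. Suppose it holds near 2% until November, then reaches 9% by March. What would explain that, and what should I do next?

Let's put the curve beside the epidemic. Germany had little transmission in summer 2020, followed by a large second wave from October into January. Spike IgG appears roughly two to three weeks after infection and generally lasts for months, so we would expect a low, flat stretch and then a winter climb. With 860 children a month, we are going from about 17 positives to about 77, far beyond sampling noise.

We do sample different children each month, so could a changing mix of ages, migrant backgrounds or hospitals produce that? Suppose one group has 4.5% seropositivity and everyone else has 1.5%. Even if that group grew from a sixth of the sample to half, the total would move only from 2% to 3%. Reaching 9% would require a drastic shift towards a group that was already heavily infected, which is implausible across 14 hospitals.

We might also worry that winter brings in children attending because of COVID-19 or its inflammatory complication. To explain the rise, they would need to supply about 60 extra positives each month. Such admissions were uncommon, so they could inflate the estimate somewhat but are unlikely to account for most of it. Maternal antibody is similarly limited, since it affects only young infants and few pregnant women had been vaccinated by March.

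So we would read the rise as real accumulation of infections during the second wave. Next we should refit the spline with age, sex, migrant background and hospital, and plot prevalence standardised to a fixed population, expecting much the same shape. We can check it without young infants and, where identifiable, COVID-related attendances. Then we should compare it with cumulative notified paediatric cases, allowing for antibody lag and assay sensitivity and specificity, to estimate how many infections were missed and in which groups.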